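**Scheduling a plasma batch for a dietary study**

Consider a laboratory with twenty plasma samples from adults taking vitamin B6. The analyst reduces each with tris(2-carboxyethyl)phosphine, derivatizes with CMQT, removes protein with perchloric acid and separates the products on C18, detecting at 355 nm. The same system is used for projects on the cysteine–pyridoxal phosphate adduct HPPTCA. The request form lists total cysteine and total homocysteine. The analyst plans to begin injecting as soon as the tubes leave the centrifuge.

Prompt injection causes trouble when HPPTCA is to be quantified. Its ring-bound sulfur reacts with surplus CMQT only after acid is added, and the peak needs about five hours at room temperature to develop. This request, however, covers only total aminothiols. Once reduced, they are labelled within minutes at pH 7.4. HPPTCA elutes ahead of them, and its slow reaction leaves the cysteine peak almost unchanged. The analyst's plan is therefore correct, and waiting would only delay the results.

The work proceeds in the ordinary way. A 50 µL portion of plasma stands for 15 minutes with 50 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 0.25 M reductant. It receives 10 µL of 0.1 M CMQT and, five minutes later, 10 µL of 3 M perchloric acid. After ten minutes at 12,000 × g and 4 °C, the supernatant is ready for the column. Cysteine and homocysteine are read against calibrators prepared in the same manner and can be reported that day.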